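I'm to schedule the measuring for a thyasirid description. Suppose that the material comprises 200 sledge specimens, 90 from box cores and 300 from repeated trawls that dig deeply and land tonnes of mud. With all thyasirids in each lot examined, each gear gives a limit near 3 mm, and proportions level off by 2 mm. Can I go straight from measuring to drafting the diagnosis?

A ceiling repeated across samples makes me pause, since samples with a common blind spot will agree regardless. Sledges and cores can both miss large, differently shaped thyasirids, possibly because these burrow deeper or are thinly scattered. A species then looks smaller than it is.

But that requires the evidence to come wholly from shallow or small samples. These trawls supply both depth and volume, and their limit is the same. Shape has stopped changing too, and plenty of thyasirids really are minute.

So I'll keep the ordinary schedule: measure, tabulate by gear, and draft the diagnosis as a minute species reaching about 3 mm, with no further collecting.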